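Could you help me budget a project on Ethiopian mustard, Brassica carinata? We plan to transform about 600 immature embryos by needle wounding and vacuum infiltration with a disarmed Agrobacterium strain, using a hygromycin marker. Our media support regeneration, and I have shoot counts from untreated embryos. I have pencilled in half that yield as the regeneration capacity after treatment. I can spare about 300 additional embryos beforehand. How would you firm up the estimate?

I would use those embryos to replace the assumed halving with a measurement of wounding and inoculation together. Untreated embryos are not necessarily your best case. In camelina, pricking can roughly double shoot yield, and subsequent inoculation can more than double it again, despite doing little alone. This is not firmly established, and your mustard could respond with a loss. Treat these camelina conditions as starting points.

1. Excise embryos at the mid-walking-stick stage and pre-culture them for three days.
2. Allocate three dishes of 20 to each of five groups: untreated, pricked, inoculated, pricked and inoculated, and pricked and mock-inoculated. The pricked and inoculated group matters most, so protect it if material runs short.
3. In the wounded groups, prick each hypocotyl three to five times with a 0.3 mm needle just before inoculation.
4. Immerse the inoculated groups in Agrobacterium at OD600 0.3–0.6 with 150 µM acetosyringone. Apply a 450 mbar vacuum for three minutes, release it slowly, wait twelve minutes, and blot. Handle the mock group identically without bacteria.
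5. Keep all dishes in darkness at 21°C for 48 hours.
6. Allow four weeks for shoot initiation, two for elongation, and four for rooting. Every group gets 150 mg/L Timentin and no hygromycin.
7. Score adventitious shoots per starting embryo, with dishes as replicates. Check whether inoculation adds more shoots with pricking than without it. If the mock group gains just as much, medium or handling is the likely cause.

Multiply the combined treatment's mean by 600 for your capacity without selection, and recount elongating shoots before making rooting medium.

Budget transgenic plants from a separate run on hygromycin, because any stimulation cannot be assumed to carry over. Screen every regenerant by PCR, since many survivors may lack the transgene.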